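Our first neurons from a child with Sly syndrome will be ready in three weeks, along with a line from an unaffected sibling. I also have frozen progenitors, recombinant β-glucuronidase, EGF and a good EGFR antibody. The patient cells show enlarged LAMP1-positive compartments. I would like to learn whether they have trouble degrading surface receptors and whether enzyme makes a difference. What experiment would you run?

Order two more reagents: an antibody against the coxsackievirus and adenovirus receptor (CAR), and recombinant canine adenovirus type 2 fiber knob to trigger its raft-dependent uptake. Sly neurons can have an enzyme-reversible block in CAR degradation while EGFR disappears on schedule, so your present supplies could give false reassurance.

Set up sibling, patient and enzyme-treated patient neurons, with separate wells for each ligand. Include progenitors only as a stage comparison, because they may show no block.

Apply ligand at 200 ng/mL for 15 minutes at 4°C, then move to 37°C medium without it. Collect EGFR lysates at 0, 0.5, 4 and 24 hours, and CAR lysates at 0, 0.5 and 2 hours. Tune these conditions until sibling neurons clearly lose both. Blot, normalize to actin and set each group's baseline to 100%.

Judge disease and rescue receptor by receptor. If only one stays high, call the defect cargo-selective, and costain with LAMP1 to see whether that receptor reaches lysosomes. Little is known about variation between patients, so repeat across independent differentiations.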